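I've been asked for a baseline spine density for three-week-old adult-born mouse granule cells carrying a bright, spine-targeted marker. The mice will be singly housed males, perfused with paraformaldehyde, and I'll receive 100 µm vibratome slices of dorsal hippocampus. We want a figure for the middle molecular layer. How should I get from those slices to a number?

Cutting comes before counting, which makes me pause, because cells can remodel when roughly treated. Young granule cells that are patched, filled and fixed in acute slices can come out about 45% below perfused ones, however bright they look and despite the gains in sliced CA1. New spines may retract, and treatment ratios then hold up better than the absolute figure I need.

But a cell has to be alive to respond. Mine will be fixed before the blade touches them, so they are the reference preparation itself. I'll take confocal stacks in the chosen layer, divide spine counts by traced dendritic length, average by mouse, and report that density without correction.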